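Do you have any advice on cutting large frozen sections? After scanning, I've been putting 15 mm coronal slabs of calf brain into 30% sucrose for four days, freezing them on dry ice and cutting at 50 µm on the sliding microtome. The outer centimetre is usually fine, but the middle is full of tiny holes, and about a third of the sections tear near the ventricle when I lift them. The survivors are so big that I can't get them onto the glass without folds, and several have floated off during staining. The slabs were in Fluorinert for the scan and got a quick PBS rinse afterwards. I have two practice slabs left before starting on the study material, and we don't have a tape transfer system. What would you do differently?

The holes are almost certainly ice crystal damage, because the centre is getting too little sucrose and freezing too slowly. Four days is short for 15 mm. Take the slabs through 10%, 20% and 30% sucrose in buffer at 4 °C, with gentle rocking and 0.02% azide. Wait for sinking at each step, then allow several more days in fresh 30%, probably two to three weeks altogether. Beforehand, drain any Fluorinert from the ventricle and wash in several changes of PBS, although it is unlikely to be the main culprit. If the centre is pink or soft, fix it for longer first.

If your registration allows, split the slabs to 7 or 8 mm, which cuts penetration time roughly fourfold. Blot them and freeze in isopentane at about -40 to -50 °C, as much colder risks cracking. Failing that, bury them in finely powdered dry ice. If they must stay thick, 10% and then 20% glycerol, each with 2% DMSO, is a well-established alternative for large blocks, frozen in isopentane at about -75 °C.

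Better cryoprotection should reduce the tearing too. Fill the ventricle with OCT before freezing, use a freshly sharpened knife, and let the block warm slightly if sections shatter. Move each into buffer with a wide, wet brush, then carry it on mesh. If the walls still tear, embed in gelatin or cut at 60 to 80 µm.

Do any immunostaining free-floating. To mount, submerge an oversized, chrome alum gelatin-subbed slide in a dish of dilute buffer, spread the section above it, and raise the slide slowly while holding one edge with a brush. Drain, then dry flat for about two days before any on-slide staining, since incomplete drying commonly causes lifting.

I'd split one practice slab for sucrose and keep the other whole for glycerol. Check a Nissl section from the middle depth of each before committing study tissue, because the first sections will flatter both methods.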